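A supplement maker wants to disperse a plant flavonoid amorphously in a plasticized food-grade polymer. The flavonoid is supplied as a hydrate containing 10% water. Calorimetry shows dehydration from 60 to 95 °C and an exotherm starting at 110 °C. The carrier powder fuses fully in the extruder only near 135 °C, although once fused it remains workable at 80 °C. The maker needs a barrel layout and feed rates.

Take the exotherm to mean that dehydration leaves a disordered solid, which then recrystallizes. The layout follows in four steps.

1. Disordered material dissolves more readily than crystals, so uptake is easiest after water loss and below 110 °C.

2. A blend heated progressively reaches 110 °C before 135 °C, so the opportunity ends before the carrier fuses. The carrier must therefore be melted first, cooled to about 80 °C, and only then given the intact hydrate. Aim for roughly 1,000–10,000 Pa·s.

3. Unmixed disordered particles can recrystallize even below the exotherm. A 90° kneading block must therefore directly follow the hydrate port.

4. At dry throughput Q, loading f and water fraction w, hydrate feed H must satisfy H(1 − w) = Qf. Hence H = Qf / (1 − w). For 6 g/min at 6% loading, feed 0.40 g/min of hydrate and 5.64 g/min of carrier.

This reasoning has experimental support from only one drug formulation. Test it by extruding anhydrous flavonoid identically and comparing the products by polarized light microscopy.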